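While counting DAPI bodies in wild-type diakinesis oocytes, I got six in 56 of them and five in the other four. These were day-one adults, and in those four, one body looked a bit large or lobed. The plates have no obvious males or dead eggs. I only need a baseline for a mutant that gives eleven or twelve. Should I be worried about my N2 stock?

No, your N2 sounds fine. Six bodies in 56 of 60 oocytes is an ordinary wild-type result, and the large or lobed body in the other four is almost certainly two bivalents lying too close together to resolve. A crossover defect would push the count above six, and the lack of males and dead eggs also suggests that segregation is normal.

If you still have the stacks, step through those four nuclei plane by plane or rotate them in 3D, which will often separate the pair. Record any that remain unresolved as five, and apply the same rule to the mutant. Your mean is 5.9, which is a perfectly good baseline against eleven or twelve. The same overlap will make some mutant nuclei with twelve univalents read as eleven, so check for a convincing bivalent before interpreting an eleven as a residual crossover.

For the comparison, use age-matched animals grown at the same temperature, and score the last one or two oocytes before the spermatheca, where the chromosomes are most condensed. Take stacks through the whole nucleus at about 0.2 to 0.3 µm spacing and count from those, since projections merge neighboring bodies. Around 50 oocytes from at least 15 to 20 animals per genotype is plenty, ideally scored with the filenames masked and reported as a distribution. If your existing 60 were collected under matching conditions, you can use them as they are.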